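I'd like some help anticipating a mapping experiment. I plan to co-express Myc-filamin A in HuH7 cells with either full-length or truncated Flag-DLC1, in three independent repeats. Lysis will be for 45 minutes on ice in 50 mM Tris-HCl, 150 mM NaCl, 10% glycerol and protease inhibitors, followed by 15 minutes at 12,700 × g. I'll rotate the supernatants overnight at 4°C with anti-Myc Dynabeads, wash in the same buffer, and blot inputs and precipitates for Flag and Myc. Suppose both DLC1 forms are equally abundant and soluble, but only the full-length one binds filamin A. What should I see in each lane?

You should see both DLC1 forms in the inputs, but only the full-length form coming down with filamin A.

What could blur that is DLC1 sticking directly to the beads or antibody, since you have overexpressed protein, an overnight incubation and no detergent in the washes. To change the pattern, though, sticking would have to recover about as much truncated protein as real binding recovers of the full-length form. That is unlikely here. Both forms are soluble, the spin removes large aggregates, and non-porous magnetic beads washed in 150 mM salt usually retain only a little soluble protein. Both also meet the same beads at the same abundance, so general stickiness should add a weak signal to both lanes and leave the contrast intact. The truncated lane gives you a rough view of that background.

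The straightforward prediction therefore holds. In the two input lanes, the Myc blot should show similar filamin A bands at about 280 kDa, and the Flag blot should show equally strong bands, at roughly 125 kDa for full-length DLC1 and lower down for the truncation. In the two precipitate lanes, Myc-filamin A should be recovered equally well. The full-length precipitate should have a clear Flag band at the same position as its input, while the truncated precipitate should be blank or show only a faint trace at the smaller size. Expect that pattern in all three repeats, indicating that the deleted region is needed for the association.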